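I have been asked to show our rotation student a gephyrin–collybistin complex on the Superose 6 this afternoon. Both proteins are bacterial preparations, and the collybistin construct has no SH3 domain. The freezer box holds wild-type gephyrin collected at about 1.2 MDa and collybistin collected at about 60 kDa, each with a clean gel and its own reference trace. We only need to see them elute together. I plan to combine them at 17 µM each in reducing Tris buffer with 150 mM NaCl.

The 1.2 MDa on the label tells me these are gephyrin's higher oligomers. Mixing in plain buffer fails when the stock is isolated trimers, near an apparent 315 kDa, which need brain lipids to hold even SH3-free collybistin through a column run. This pool assembles without lipid. Adding some would raise the yield, but today I only need a visible complex, so my plan stands. I will incubate for 30 minutes on ice, spin, inject, compare the void with the reference traces, and check it for both proteins on a gel.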